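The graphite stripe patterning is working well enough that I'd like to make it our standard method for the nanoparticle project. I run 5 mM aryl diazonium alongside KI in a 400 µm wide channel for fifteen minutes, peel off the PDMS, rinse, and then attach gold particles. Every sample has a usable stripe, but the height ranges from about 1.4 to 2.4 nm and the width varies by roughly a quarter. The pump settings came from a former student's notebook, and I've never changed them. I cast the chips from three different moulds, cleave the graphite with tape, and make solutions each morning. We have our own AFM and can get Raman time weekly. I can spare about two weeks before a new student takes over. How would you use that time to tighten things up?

Your method works, so I would spend the fortnight checking the moulds and writing it down. Mould differences are my first suspect for width, while height probably reflects solution age, cleave quality and residence time, which changes with channel depth.

1. Use days 1 and 2 to measure the moulds, check pump delivery by weighing water, and remeasure one stripe to establish AFM scatter.
2. Through day 5, make three samples per mould in mixed order, recording solution age. Measure before adding gold, at a fixed distance from the junction, because stripes broaden and change height downstream.
3. On days 6 to 8, repeat with the best mould and freshly dissolved diazonium. Try halving and doubling both flows, still for fifteen minutes. Faster flow should narrow the stripe, but height can fall either way, since slow flow probably lets iodine accumulate and trap the radicals. Confirm grafting by Raman.
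4. Finish by testing the written protocol on a colleague, setting acceptance limits from gold coverage. If that is consistent, accept the height spread.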